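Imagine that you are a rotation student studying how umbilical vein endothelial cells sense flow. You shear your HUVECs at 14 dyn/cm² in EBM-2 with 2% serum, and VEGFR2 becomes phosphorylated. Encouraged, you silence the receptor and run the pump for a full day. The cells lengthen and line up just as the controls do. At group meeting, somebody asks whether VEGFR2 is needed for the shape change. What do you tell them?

Tell them that it appears unnecessary in that medium. Had you perfused M199, you would expect the same knockdown to leave the cells rounder and poorly aligned. You might suspect growth supplements, but the dependence is there in M199 with or without them. The basal medium itself makes the difference. And your blot? It shows that shear activates the receptor, which cannot tell you whether the cell needs it.

So draw a grid with two columns, M199 and EBM-2, and three rows, control, VEGFR2 and Tie-2 siRNA. Tie-2 is your positive control because it is required in both columns. Fill the grid from one donor at 2% serum, switch media four hours ahead, and apply 15 dyn/cm² for 24 hours. Then repeat with other donors.

In each channel, fit ellipses to upwards of 500 junctional outlines over at least five fields. Score direction and long axis over short axis, and test whether the knockdown effect differs between columns. That check matters, because the evidence comes from one laboratory, the mechanism is unknown, and living vessels may behave otherwise.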